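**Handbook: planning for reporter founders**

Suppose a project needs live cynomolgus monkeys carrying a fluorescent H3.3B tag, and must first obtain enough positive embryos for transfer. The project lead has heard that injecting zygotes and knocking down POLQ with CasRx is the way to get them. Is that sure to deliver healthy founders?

No. It improves embryo yield, but monkey live births and genomic safety after knockdown are untested.

1. Set the first milestone in positive embryos, because that is where the gain is established.
2. Inject zygotes. Two-cell injection, though better in mice, gives far fewer positives at cynomolgus CDX2, so assume the same for H3.3B.
3. Include the knockdown, because it adds roughly 25 percentage points in cynomolgus embryos. Put CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each) in the mix, and inject once two pronuclei appear.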